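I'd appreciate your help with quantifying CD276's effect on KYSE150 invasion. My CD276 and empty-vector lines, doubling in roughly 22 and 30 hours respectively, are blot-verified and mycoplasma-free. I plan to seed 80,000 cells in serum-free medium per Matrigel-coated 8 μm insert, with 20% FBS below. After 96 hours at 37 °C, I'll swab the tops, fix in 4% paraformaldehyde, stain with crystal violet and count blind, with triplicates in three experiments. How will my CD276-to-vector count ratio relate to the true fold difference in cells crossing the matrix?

Let's follow one cell. It settles on the Matrigel, senses serum diffusing upwards and crosses, perhaps on day one or two. Now it sits on the underside in 20% FBS, with days left to divide. When we stain, we count it and all its descendants.

How much does that matter? If the doubling times hold, each hour underneath gives CD276 cells an extra 1/22 minus 1/30 of a doubling. That makes roughly a 1.5-fold advantage over 48 hours and 1.8-fold over 72. Serum also leaks into the upper chamber, so we cannot assume that the cells waiting there stay arrested.

Could crowding cancel this? If the underside approaches confluence, both counts plateau and the ratio shrinks towards one, but then we have lost the measurement altogether.

While the membranes remain countable, we should expect the ratio to overstate the true crossing ratio by roughly 1.5- to 2-fold. Equal invasion could therefore look like a convincing CD276 effect. We should shorten the assay to about 24 hours if enough cells cross, or arrest both lines with a mitomycin C dose checked for viability and motility, and confirm in parallel wells that their numbers stay matched.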